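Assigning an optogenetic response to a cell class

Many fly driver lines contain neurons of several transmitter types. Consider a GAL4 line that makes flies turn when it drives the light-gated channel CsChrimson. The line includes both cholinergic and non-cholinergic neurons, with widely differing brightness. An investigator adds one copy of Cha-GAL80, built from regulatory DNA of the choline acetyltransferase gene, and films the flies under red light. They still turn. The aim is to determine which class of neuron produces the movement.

The conventional reading is that all cholinergic cells have been removed, so the others must cause turning. This can overestimate repression. GAL80 inhibits by binding GAL4, and its success varies with driver and cell type. A promoter that gives visible labelling through GAL4 amplification may produce insufficient GAL80, even where the native protein is present. In the clock circuit, for instance, DvPdf-GAL4 remains active in CRY-containing, PDF-positive s-LNvs with one Cry-GAL80 copy, although it is blocked in the fifth s-LNv and CRY-positive LNd.

Begin by recording driver strength and choline acetyltransferase staining for each group. Tentatively predict loss for stained, moderately driven cells, persistence for unstained cells, and possible escape for the most strongly driven.

The decisive step is to image the tagged channel in the exact behavioural genotype, next to siblings without GAL80. Co-stain for the enzyme, and inspect axons as well as somata. Where cholinergic cells persist, try another GAL80 copy or one targeted to them, then image and test again. Every neuron still expressing the channel remains a candidate for causing the turn.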